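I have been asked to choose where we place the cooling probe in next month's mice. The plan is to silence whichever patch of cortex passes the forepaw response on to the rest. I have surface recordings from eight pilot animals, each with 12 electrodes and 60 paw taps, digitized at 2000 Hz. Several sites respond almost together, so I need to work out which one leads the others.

Each tap sends activity along the same pathways under fresh noise, so I am tempted to fit one General Linear Kalman Filter to all taps together. At 2000 Hz with adaptation constants near 0.02, that can chase noise and misplace our probe while fitting beautifully. Pooling would require downsampling or far smaller constants. I will filter each tap separately, average the squared partial directed coherence, and rank sites by summed outflow, accepting somewhat late peaks. Evidence for these settings is limited, so I will check that the winner survives neighboring ones.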